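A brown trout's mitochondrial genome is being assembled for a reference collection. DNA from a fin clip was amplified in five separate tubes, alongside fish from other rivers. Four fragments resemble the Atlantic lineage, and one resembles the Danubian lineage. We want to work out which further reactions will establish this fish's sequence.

Each fragment reports whichever DNA entered its tube. Without recombination, one fish should give one lineage. A swap therefore leaves two possibilities: an Atlantic fish with one foreign fragment or, less likely, a Danubian fish with four.

The second predicts that the Danubian fragment will reproduce, so reproduction cannot validate the assembly.

It follows that both sides need fresh amplification from the original extract. Sequence the entire Danubian fragment and diagnostic sites in at least one other. If both are Atlantic, replace the odd fragment. If both are Danubian, resequence everything. Continued disagreement suggests contamination or nuclear copies.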